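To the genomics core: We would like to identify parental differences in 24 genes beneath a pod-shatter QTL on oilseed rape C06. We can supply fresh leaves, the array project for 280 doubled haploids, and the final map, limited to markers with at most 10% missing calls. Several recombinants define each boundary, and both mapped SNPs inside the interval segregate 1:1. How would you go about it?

Thank you for the details. We would normally ask whether the interval is secure enough for gene-by-gene work, but your recombinants cover that.

What the final map cannot show is whether anything is missing. A filter that demands calls removes assays whose target is absent, and can retain those that obtain a signal from a lookalike sequence. If one parent has lost this C06 segment, the specific probes will have about 50% missing calls, and your two SNPs may be reporting its A homoeologue. A search for small variants would then miss the largest difference between the parents.

Polymorphic, 1:1 markers can occur within such losses in this crop, although cross-hybridisation is only the likely explanation. We would therefore establish copy presence first.

Please send the unfiltered calls. We will order them physically and look for a cluster that drops out in one parent and the same half of the lines. We will also Sanger sequence each parent with primers binding both homoeologues on either side of diagnostic bases. Normal neighbouring calls and double peaks would support ordinary allele comparison. A-only peaks would prompt about tenfold long-read sequencing, with secondary alignments excluded. Relative to the chromosome average, expect depths near zero for C and two for A after a replacement, or zero and one after a simple deletion.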